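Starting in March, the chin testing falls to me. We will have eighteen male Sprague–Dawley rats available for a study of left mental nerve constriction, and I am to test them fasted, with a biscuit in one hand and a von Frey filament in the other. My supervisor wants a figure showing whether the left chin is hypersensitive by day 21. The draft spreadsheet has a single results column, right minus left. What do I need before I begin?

That column will not answer the question. In rats tested this way, the uninjured side's threshold rises to about twice the injured side's by three weeks, while the injured side's stays put. I would get a handsome difference produced by the right side.

So I need each side's own history and a sham comparison. I will split the animals between constriction and sham surgery, allow 12 days for biscuit training, take three preoperative baselines, and retest blind every few days.

Our paw kit will not do either, since chin thresholds sit near or above its 15 g maximum. I will assemble 1.6, 2, 4, 8, 15, 26, 33 and 40 g, work up or down from 8 g, and calculate the 50% threshold from six stimuli around threshold. Non-responders get 40 g, and I will add stiffer filaments if readings pile up there.

A flat left side would not prove normal sensation, but only a fall would support hypersensitivity. My figure will show raw left and right thresholds over time beside the shams, and I will write "hypersensitive" only if the left drops against both its baseline and the shams.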